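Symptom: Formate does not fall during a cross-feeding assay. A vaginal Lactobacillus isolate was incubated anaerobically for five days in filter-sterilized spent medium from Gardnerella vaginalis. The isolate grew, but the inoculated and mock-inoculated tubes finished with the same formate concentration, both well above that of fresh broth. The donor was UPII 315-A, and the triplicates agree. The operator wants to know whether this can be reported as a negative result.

Blaming the donor and discarding the run would waste a valid negative. The donor is at fault when it never supplies the compound under test. That happens with the G. vaginalis type strain, ATCC 14018, which has a premature stop codon in its pyruvate formate-lyase gene and releases no detectable formate. It is why demonstrated secretion counts for more than type status when choosing a donor.

Here the donor is UPII 315-A, a producer, and the mock tubes show that formate was available throughout. Keep the donor and read the assay normally.

1. Subtract the mean formate concentration in the mock tubes from that in the inoculated tubes.
2. Give this difference with its uncertainty, alongside growth and pH.
3. Report no detectable net formate consumption by this isolate under these conditions.

The outcome is unsurprising, since formate use appears uncommon among vaginal isolates. If you next want to find a consumer, try a recipient encoding formate dehydrogenase, such as the Eggerthella-like vaginal bacterium.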